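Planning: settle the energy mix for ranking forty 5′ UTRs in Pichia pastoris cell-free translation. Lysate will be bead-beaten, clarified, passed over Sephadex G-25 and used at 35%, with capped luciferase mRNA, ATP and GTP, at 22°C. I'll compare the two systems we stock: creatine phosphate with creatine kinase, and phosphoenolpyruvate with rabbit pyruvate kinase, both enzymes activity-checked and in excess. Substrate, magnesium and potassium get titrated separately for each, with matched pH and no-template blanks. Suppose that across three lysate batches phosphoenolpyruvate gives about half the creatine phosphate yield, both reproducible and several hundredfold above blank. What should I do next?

A twofold gap makes me wonder whether I treated phosphoenolpyruvate fairly. It binds magnesium, brings counterions and releases phosphate as it is consumed, but I titrated substrate and both salts separately and matched the pH. Pyruvate kinase is active and in excess. The lysate also retains enolase and other glycolytic enzymes after G-25, so some substrate may be diverted, and pyruvate may be metabolised further. Those could explain the shortfall, but identifying which one does would not alter my choice.

Does creatine phosphate have a drawback hidden by its better yield? Creatine kinase regenerates ATP, whereas pyruvate kinase can also recharge GDP directly. However, nucleoside diphosphate kinase comes through the column with the other proteins and should keep GTP supplied, as the strong translation suggests it does. Yeast has no native creatine phosphate system, so I expect little interference from the accumulating creatine.

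Then there is the reporter, since firefly luciferase, if that is the version used, consumes ATP and could respond to the energy mix itself. A small aliquot read in ordinary assay reagent meets a large excess of ATP, though. Any remaining effect on light output would apply to the same protein from all forty constructs and leave their order alone.

Could the mix change that order through initiation? Magnesium, potassium and ATP do influence scanning through structured leaders, so close neighbours might swap between systems. But any cell-free ranking belongs to its reaction conditions, and nothing makes the weaker mix a truer model of Pichia. Running both would double the work without telling me which to believe. With signals several hundredfold above blank and agreement across three lysates, I already have the range and reproducibility that this screen needs.

I'm confident the comparison has done its job. I'll adopt creatine phosphate with creatine kinase at its titrated substrate, magnesium and potassium concentrations, take the extra signal as room for the weakest leaders, and start ranking the forty UTRs.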